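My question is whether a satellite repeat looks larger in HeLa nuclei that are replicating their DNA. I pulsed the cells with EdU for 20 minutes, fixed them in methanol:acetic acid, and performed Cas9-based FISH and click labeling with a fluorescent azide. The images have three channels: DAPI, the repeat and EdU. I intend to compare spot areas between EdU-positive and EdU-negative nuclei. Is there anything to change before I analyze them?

Fixing in methanol:acetic acid before labeling is standard, and its flaw is that it extracts histones, largely abolishing stains such as γH2AX. Those need methanol fixation and completed antibody staining before the acid, with counts checked against methanol alone because labs report mixed success. However, all three of your channels report on DNA, and EdU is covalently incorporated into it, so you have no protein signal to lose. Keep your preparation, set the EdU threshold using unpulsed cells, and compare spot areas with identical segmentation settings.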